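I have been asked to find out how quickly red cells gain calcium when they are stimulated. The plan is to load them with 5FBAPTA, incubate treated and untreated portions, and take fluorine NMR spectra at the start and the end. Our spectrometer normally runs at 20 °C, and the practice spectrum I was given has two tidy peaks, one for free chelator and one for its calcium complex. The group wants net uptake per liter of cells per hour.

I should measure washed, lysed cells at 37 °C and count three peaks, treating the broad one near 7.3 ppm as calcium-bound. That signal appears to be the calcium complex attached to protein, probably hemoglobin. At 20 °C it spreads into the baseline, so the tidy practice spectrum proves nothing about completeness. If I integrate only the peaks at 0 and 5.8 ppm, I can expect to miss about a third of the chelated calcium.

Here is my order of work.

1. I will make the hemoglobin diamagnetic with carbon monoxide, then load about 4 mmol of chelator ester per liter of cells for 100 minutes at 37 °C.
2. I will take starting samples and incubate the treated cells and controls at whatever temperature the stimulus needs.
3. I will remove any gel and wash in calcium-free saline. Otherwise leaked chelator will interfere near 5.5 ppm, and outside calcium will reach the indicator when the cells break.
4. I will freeze and thaw the cells, since lysis makes the broad signal clearer.
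5. I will collect fully relaxed spectra at 37 °C and fit the free (F), calcium-bound (B) and protein-associated (P) areas. I must make sure that baseline correction does not flatten P.
6. I will spike each lysate with a known amount of the chelator's potassium salt to get C, the total chelator per liter of cells.
7. I will calculate chelated calcium as C × (B + P)/(F + B + P), subtract the starting value, divide by the hours elapsed and compare with controls.

The assignment of P is indirect and its share is poorly established, so I need to measure it in every sample. I will check that the three areas account for the load and that an ionophore makes P grow. My report should also say that calcium pumped back out is not counted.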